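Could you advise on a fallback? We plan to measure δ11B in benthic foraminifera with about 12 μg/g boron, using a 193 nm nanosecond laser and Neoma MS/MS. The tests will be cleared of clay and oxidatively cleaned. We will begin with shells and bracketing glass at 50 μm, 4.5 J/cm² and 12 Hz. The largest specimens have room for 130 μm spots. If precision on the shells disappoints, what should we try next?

Clay and organic residues are the usual suspects with foraminifera, but your cleaning covers those.

Be careful with any fix applied to the samples alone. The standard stands in for them only while both are handled alike, so a one-sided improvement can tighten the scatter while moving the mean.

For you, that fix would be 130 μm on the shells with the glass still at 50 μm. On this instrument, a sample beam wider than the standard's raises carbonate δ11B, even though plasma-loading models and older instruments point downwards. You would get tidier numbers and overestimate pH. The mechanism is uncertain, and shallow transects show the rise too, so they offer no escape.

Do enlarge the beam, but take the glass along. Step towards 80 μm until your poorest shell gives about 40 mV of 11B on 10^11 Ω amplifiers, which typically brings precision under 1‰. Keep the glass within 10 μm, at the same fluence, repetition rate and mode, and do not trim the shell beam to compensate for faster ablation. After each enlargement, confirm that a carbonate secondary standard of similar B/Ca still gives its accepted value.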